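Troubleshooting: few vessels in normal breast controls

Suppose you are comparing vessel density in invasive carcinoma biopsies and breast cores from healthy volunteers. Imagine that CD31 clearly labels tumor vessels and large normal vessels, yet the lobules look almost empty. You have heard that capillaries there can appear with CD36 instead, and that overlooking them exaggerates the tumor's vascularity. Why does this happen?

Lobular capillaries have their own CD36-rich endothelium, which can escape CD31 and von Willebrand factor stains. Carcinoma vessels carry CD31 and little CD36, so the loss falls on your controls. Chances are that CD31 is often there but too scarce to see, and some CD36 could belong to pericytes.

Not every lab sees the same pattern, so co-stain several sections for both markers and laminin. Look for laminin-sheathed, CD36-only profiles with a lumen, single-file red cells or continuity with CD31-positive vessels. If even sensitive CD31 staining misses an appreciable share, make counting verified vessels with either marker your next move.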